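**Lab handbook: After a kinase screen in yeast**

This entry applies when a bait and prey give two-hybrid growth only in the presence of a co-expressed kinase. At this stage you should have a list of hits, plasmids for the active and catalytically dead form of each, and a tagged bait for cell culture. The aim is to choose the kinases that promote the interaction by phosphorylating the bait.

1. Repeat each hit alongside dead-kinase and empty-prey controls, so that you can remove irreproducible or prey-independent growth.
2. **Keep hits whose dead mutant still grows, and mark their phosphorylation as undetermined.** Discarding them can lose real candidates, because a kinase that bridges the partners may drive the reporter while also phosphorylating the bait.
3. Test both kinase forms for prey binding by co-immunoprecipitation. Association makes bridging plausible but leaves catalysis open.
4. Express bait in mammalian cells with active kinase, dead kinase or empty vector, checking that expression is comparable. Immunoprecipitate it and divide phosphoprotein stain by total protein signal to correct for recovery.
5. Capture bait from equivalent lysates on immobilized recombinant prey. Divide bound bait by input to correct for abundance.
6. Advance kinases whose active form raises both ratios above both controls, beyond replicate variation. Call negatives "not detected", because the stain can miss a single site.
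7. Titrate both forms in a functional assay. Begin with kinases that needed activity in yeast and do not bind prey, since they are simplest to interpret. These remain candidates, because every assay here uses overexpression.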